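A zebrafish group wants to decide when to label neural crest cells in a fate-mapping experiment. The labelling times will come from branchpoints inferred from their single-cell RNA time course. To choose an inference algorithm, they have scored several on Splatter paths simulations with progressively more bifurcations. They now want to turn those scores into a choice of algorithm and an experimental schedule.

Start from how a simulated branch arises. In log expression, its endpoint is its starting point plus a random change, drawn without regard to other segments. With B segments there are B(B − 1)/2 pairs, but only on the order of B adjacent pairs. Opportunities for accidental closeness therefore outgrow true junctions, especially after projection.

Algorithms infer connection from closeness. Their error thus reflects both branching and false contacts, with sensitivity to contacts differing between algorithms. Choosing by raw score could base the schedule on the wrong algorithm.

To isolate branching, make contacts rare. Define

S = neighbour edges between branches sharing no branchpoint / all neighbour edges.

Calculate S in normalized expression and each embedding, to distinguish simulated overlap from projection overlap. It is a heuristic, so confirm it on plots coloured by branch. Plot S against bifurcation count, and rank algorithms only at levels where it stays near zero.

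Since the ranking may still depend on the generator, repeat with a differently constructed one, checking S and fixing cells per branch. Take labelling times from an algorithm whose lead holds in both.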